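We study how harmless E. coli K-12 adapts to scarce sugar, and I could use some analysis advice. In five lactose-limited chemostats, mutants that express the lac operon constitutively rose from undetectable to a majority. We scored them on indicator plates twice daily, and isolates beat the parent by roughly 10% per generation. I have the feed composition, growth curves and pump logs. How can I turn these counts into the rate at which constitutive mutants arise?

Plan on simulating the vessel itself. The tempting shortcut is Wright–Fisher with a matched effective population size, but for chemostat sweeps this strong it can overstate the rate three- to fivefold. Errors in timing get folded into the rate, leaving a convincing curve and a selection coefficient that agrees with your competitions. That factor has only limited support, in yeast-like conditions, so measure it for your bacteria.

First, describe the parent, constitutive mutants and other adaptive mutants by their densities xᵢ and maximum growth rates rᵢ. Each grows at gᵢ = rᵢS/(S + k), so dxᵢ/dt = xᵢ(gᵢ − D), while lactose follows dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y. Supply your own half-saturation constant k, yield Y, feed concentration S₀ and dilution rate D. Convert growth differences using s = ln(2) × (r_mutant/r_parent − 1).

Second, make divisions, washouts and mutations Poisson draws in small time increments. Include everything from inoculation onward, and start the generation clock when you did, with one generation lasting ln(2)/D.

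Third, sample rates and selection coefficients from broad log-uniform priors, run 10,000–100,000 simulations, and train a spline-flow posterior estimator. Independent training batches should give similar answers.

Fourth, obtain five separate posteriors, one per chemostat. Cut a series after its first sweep if later fluctuations pull the early fit away, and see how much the answer moves when rival mutations are made more frequent or stronger.

Fifth, create chemostat trajectories with known parameters close to those estimates and analyze them under both models. Tabulate fitted rate over true rate, plus interval coverage. This is the essential check, because Wright–Fisher will look sound on data it generated itself.

Finally, publish the chemostat rate, or a Wright–Fisher rate divided by the ratio you found. Describe either as model-dependent, since your competition results support the advantage alone.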